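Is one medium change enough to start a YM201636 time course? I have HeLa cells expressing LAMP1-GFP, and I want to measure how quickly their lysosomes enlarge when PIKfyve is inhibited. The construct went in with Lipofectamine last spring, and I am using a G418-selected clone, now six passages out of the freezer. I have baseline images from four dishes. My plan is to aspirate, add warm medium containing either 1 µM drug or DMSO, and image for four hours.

Enlargement curves like these arise as dissolved YM201636 enters the cells and inhibits PIKfyve, so that PI(3,5)P2 falls and late endosomes and lysosomes swell. Their shape therefore depends on how much drug stays in solution.

That becomes a concern when cells have recently met a transfection reagent. YM201636 has been seen to precipitate with these reagents, and a single aspiration leaves some behind. Freshly transfected dishes should get at least three washes with complete medium before dosing, even a day or more after transfection.

Your cells, however, are an established clone. They last saw Lipofectamine before selection, freezing and six further passages, so there is no residue to remove. One medium change is enough.

Go ahead as you planned. Dilute the drug into fresh, warm complete medium, match the DMSO concentration in the controls, exchange the medium and start the clock. Keep the acquisition settings you used for the baseline images. At 1 µM in HeLa cells, expect only a few small vacuoles at around 45 minutes, so a modest early change is no reason to stop the run.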